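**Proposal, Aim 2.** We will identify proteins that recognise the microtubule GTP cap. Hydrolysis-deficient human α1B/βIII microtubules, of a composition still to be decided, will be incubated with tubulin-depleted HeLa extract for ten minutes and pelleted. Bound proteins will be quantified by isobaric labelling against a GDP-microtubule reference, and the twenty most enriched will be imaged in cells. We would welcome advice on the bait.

**Review.** The bait will be a surface tiled with engineered subunits, and the screen will report anything that distinguishes it from the reference. A slight change copied into every tile can reshape a surface, probably because neighbours reinforce each other's distortion. Binding proteins may respond to that as readily as to the intended difference.

You may be drawn to αE254Q as the gentlest substitution. It retains GTP and binds EB3 evenly, so it would pass the obvious checks. However, it also grows too fast, curves, often has 12 protofilaments, and shows only half the expansion of the best mimic. You could miss proteins that need full expansion and spend your twenty places on proteins that like bent microtubules.

I would specify a copolymer of 2 µM αE254Q and 8 µM αE254N, assembled with 1 mM GTP. Add a preliminary titration over 5–30% Q, choosing the fraction that matches the growth speed of recombinant wild type and gives straight microtubules evenly coated by 40 nM fluorescent EB3. Commit to separate acceptance tests of nucleation, persistence length and protofilament number, and prepare the actual bait without EB3. Even this mixture binds EB3 about three times more tightly than native ends do, so describe the hits as binders of a cap mimic until your imaging confirms them.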